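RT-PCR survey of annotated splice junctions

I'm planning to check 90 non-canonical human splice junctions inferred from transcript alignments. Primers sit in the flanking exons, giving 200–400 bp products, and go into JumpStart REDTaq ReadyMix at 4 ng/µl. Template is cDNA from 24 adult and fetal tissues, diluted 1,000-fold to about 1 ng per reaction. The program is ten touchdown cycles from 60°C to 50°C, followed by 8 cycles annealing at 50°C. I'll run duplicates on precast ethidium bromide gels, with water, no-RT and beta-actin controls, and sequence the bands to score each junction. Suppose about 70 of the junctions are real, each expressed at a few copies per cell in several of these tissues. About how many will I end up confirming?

The number depends on whether 18 cycles in total can make a visible band from this little template. If 1 ng represents total RNA, it corresponds to roughly 50–100 cells, so you start with a few hundred target copies at best. Perfect doubling gives about 260,000-fold amplification, or around 10^8 molecules. For a 300 bp product that is roughly 0.03 ng, whereas ethidium bromide needs a few nanograms. Even if your nanogram is pure mRNA-derived cDNA, perfect efficiency would only bring you to about the detection limit, and real reactions will fall short.

Your controls could hide this. Beta-actin is hundreds to thousands of times more abundant and may give a band, while the water and no-RT lanes stay clean. The assay would then seem to work and the junctions would look false.

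Expect to confirm essentially none of the 70. Keep the ten touchdown cycles but follow them with about 25–30 at 50°C, and use less diluted cDNA if you can. Before running the panel, check that a known junction expressed at a few copies per cell gives a band you can sequence.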